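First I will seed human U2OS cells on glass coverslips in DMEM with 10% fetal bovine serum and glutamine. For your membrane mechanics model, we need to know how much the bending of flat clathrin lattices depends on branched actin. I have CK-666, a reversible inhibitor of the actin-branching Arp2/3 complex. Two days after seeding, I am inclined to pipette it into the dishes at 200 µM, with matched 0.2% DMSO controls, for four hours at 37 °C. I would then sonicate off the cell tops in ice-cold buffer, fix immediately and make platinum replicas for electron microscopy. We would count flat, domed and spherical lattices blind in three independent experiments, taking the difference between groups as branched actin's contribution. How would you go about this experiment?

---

Your replicas will show the shapes of lattices left on the bottom membrane after sonication. Unroofing can remove deeply curved pits, but identical handling, cold buffer and immediate fixation should keep that bias reasonably similar between groups. Blind counting and matched DMSO deal with scoring and solvent effects, so those do not worry me.

Getting from shapes to bending is harder, because the abundance of each shape depends on both how often it forms and how long it lasts. If losing actin slows both bending and vesicle release, the proportions could barely move despite a large mechanical effect. A four-hour snapshot alone cannot separate those steps.

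More fundamentally, subtracting the groups gives branched actin's contribution only if the treated lattices actually lack branched actin. CK-666 reversibly holds Arp2/3 in its inactive state, so suppression depends continuously on the free drug concentration. With half-maximal inhibition at roughly 4 to 20 µM, simple binding predicts about 2 to 9% residual activity at 200 µM. But you would be adding it to 10% serum, whose albumin and other components can bind hydrophobic compounds, while its growth factors stimulate the pathways that activate Arp2/3. Each surviving branch also provides a filament for further branching. Cell edges could therefore retract convincingly while small networks persist beside clathrin, leading your model to underestimate actin's role. I consider that a real risk, though I cannot say how much branching would survive.

I would therefore rinse the cells and give both CK-666 and DMSO in serum-free medium, so that serum withdrawal affects the groups equally. In the first replicas, score branched actin around the lattices, and interpret the shape counts only if it has largely disappeared. Also wash the drug out of parallel coverslips and unroof them over the next few minutes, alongside identically washed controls. If accumulated flat lattices bend as branches return, you will have much firmer grounds for putting actin into the model.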